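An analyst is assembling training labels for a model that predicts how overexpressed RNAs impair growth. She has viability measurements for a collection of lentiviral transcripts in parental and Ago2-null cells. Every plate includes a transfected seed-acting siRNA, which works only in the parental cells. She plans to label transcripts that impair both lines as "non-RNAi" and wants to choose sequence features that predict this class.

The labels need justifying first. Growth loss without Ago2 arises either outside RNAi or through the remaining Argonautes, which also repress by seed. Inferring the former requires excluding the latter. Yet expressed RNAs can retain seed activity where transfected ones lose it, so the control must also be expressed.

It follows that she needs two seed-acting lentiviral shRNAs, with matched selection, timing and verified expression, each compared with scrambled within each line. If both are rescued, her labels gain support. Otherwise, those transcripts remain "unresolved." Laboratories disagree on this behavior, so she should check before training.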